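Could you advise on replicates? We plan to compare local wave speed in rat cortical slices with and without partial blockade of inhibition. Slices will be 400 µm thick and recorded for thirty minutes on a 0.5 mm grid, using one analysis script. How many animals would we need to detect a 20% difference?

That calculation assumes your sparse samples measure speed alone. If spatial pattern also raises the estimate, replication just firms up a false lead. Image-alignment software has this weakness when a patch mixing glass and tissue outscores the true match.

Your equivalent would be contorted fronts, whose opposing timing gradients probably cancel between contacts. Whichever group has more could falsely seem quicker. This occurs in intact mouse cortex, so I'd suspect it in slices.

Coarse grids can reverse rankings while making the waves look reassuringly planar, so begin by imaging both conditions near 0.05 mm. Downsample in stages to 0.5 mm, detecting waves again at each. Keep the grid if the ranking holds across spacings, and otherwise work at fine resolution. Then calculate numbers from the between-animal variance at your chosen spacing.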